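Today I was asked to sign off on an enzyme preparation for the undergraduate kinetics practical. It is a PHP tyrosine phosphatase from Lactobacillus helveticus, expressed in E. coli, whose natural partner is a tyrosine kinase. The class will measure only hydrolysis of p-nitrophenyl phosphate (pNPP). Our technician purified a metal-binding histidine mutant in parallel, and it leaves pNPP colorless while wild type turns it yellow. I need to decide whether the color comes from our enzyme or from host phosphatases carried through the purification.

Is this mutant a good enough negative control? I would worry if we were putting it into cells and treating rescue as evidence of a noncatalytic role. A histidine mutant can be silent on pNPP and still dephosphorylate its partner kinase, so that argument would require testing on the kinase itself.

But the class measures only pNPP, and my question is about that same reaction. I am not extrapolating from one substrate to another. Whatever the mutant does to the kinase has no bearing on where the yellow color comes from, so the ordinary comparison is right.

First, I'll confirm that both preparations came from the same host strain and went through the same purification. I'll measure protein concentration and run a gel, looking for similar amounts of full-length enzyme and similar background bands. The control depends on the two having comparable contaminants.

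Second, I'll set up triplicate reactions with wild type, an equal amount of mutant, and buffer alone. All will get the same pNPP concentration, starting at pH 8 with 1 mM manganese chloride at 37°C.

Third, I'll follow absorbance at 405 nm, take the initial linear slopes, and subtract the buffer slope to remove spontaneous hydrolysis. I'll also check that halving the wild-type enzyme roughly halves its rate, so I know I am within the assay's working range.

Fourth, I'll divide the corrected mutant slope by the corrected wild-type slope. A value near zero means that shared contaminants contribute very little. An appreciable value could reflect contamination or residual mutant activity, and an empty-vector preparation would help separate those.

If the numbers agree with what the technician saw, I'll record that the pNPP activity belongs to the recombinant enzyme and release the batch. This job needs no kinase assay or further mutants.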